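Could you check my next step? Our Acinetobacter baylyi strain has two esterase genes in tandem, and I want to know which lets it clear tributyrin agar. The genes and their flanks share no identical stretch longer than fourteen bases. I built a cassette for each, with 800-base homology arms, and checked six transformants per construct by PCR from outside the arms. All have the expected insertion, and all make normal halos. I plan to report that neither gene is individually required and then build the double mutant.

Your reading is sound, so go ahead with the double mutant. Unchanged phenotypes become misleading when a single cassette can recombine with either of two identical copies. Nearly all recovered insertions may then fall in one copy, leaving the other untested. Your genes share at most fourteen consecutive bases, so each pair of long arms has just one target. Your routine PCR confirms that you already have both single mutants.

Transform one of them with the construct for the other gene, using a different resistance marker. Since the genes are neighbors, make sure the incoming arms will not restore the first gene, and select for both markers. Verify the two insertions as before. Then spot the parent, both singles and the double on the same tributyrin plates, and compare halos relative to colony size.

If clearing drops only in the double mutant, the genes overlap in function, and restoring either should rescue it. If clearing persists unchanged, look for another esterase. Either way, each gene is individually dispensable at the resolution of your assay.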